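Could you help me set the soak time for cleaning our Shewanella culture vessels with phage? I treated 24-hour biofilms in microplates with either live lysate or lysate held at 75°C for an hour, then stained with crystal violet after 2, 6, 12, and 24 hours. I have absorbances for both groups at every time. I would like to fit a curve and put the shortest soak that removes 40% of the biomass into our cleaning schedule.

Each absorbance comes from dye held by whatever stayed attached, so it reflects both what was lost and what accumulated during the soak. That applies to your comparison wells too, and heated lysate can make extra biofilm accumulate. A falling live-to-heated ratio could therefore reflect gains in those wells, leading you to schedule too short a soak. You need a plain-medium baseline, which means a new run.

1. Seed wells with 200 µL of culture at an OD600 of 0.15 and grow for 24 hours. Prepare one plate per soak time, with cell-free blanks.
2. On every plate, give separate wells 10 µL of live stock (P, about 10^6 PFU), identically diluted heated stock (H), or plain medium (U).
3. At each time, read OD600, then rinse and stain as before. Repeat with independent cultures.
4. Using blank-corrected means from the same run and time, calculate the live effect as 100 × (P − U) / U. This choice of denominator matters most.
5. Plot 100 × (H − U) / U as a separate curve, and examine H/U. A ratio of 1.25 would make a real 25% reduction appear to meet your 40% target.
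6. Choose the earliest time at which the live effect reaches −40% consistently across runs. Mature biofilms may need a full day to decline much. If no time qualifies, report that without extrapolating.
7. If live phage increases staining, consult OD600 and look for dead cells and extracellular DNA by microscopy before deciding that infection failed.
8. Confirm the chosen soak in an actual vessel.

Reports on heated lysate are few and inconsistent, so step 5 is your own test of it. If H/U stays close to one at all times for this lysate, your existing curve is probably usable. Otherwise, base the schedule on the new data.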